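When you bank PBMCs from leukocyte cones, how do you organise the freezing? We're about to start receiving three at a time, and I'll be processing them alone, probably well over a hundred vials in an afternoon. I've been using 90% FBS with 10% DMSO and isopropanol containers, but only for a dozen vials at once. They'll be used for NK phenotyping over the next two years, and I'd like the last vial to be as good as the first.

I'd freeze one cone at a time, in batches of about 20 vials, so that cells spend under ten minutes in DMSO before cooling starts. Your medium and containers are fine for this.

1. Beforehand, label the vials, chill the medium and clear space at −80°C. Most isopropanol containers hold 18 vials, so you'll need seven or eight for 120 to 140. Replace the isopropanol every fifth use.
2. Separate all three cones, wash and count. A slow spin at 200 g for ten minutes helps remove platelets. Hold waiting cells cold in DMSO-free medium.
3. Pellet one batch and resuspend in cold FBS at twice the final concentration. Add an equal volume of cold 20% DMSO in FBS dropwise, swirling.
4. Dispense 1 mL per vial with a repeater pipette, mixing regularly. Ten to twenty million cells per vial suits phenotyping.
5. Put each container into the freezer immediately, unstacked, before starting the next batch.
6. Transfer to vapour-phase nitrogen within one to three days, on dry ice. Two years at −80°C would cost you quality.

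Cones can yield a billion cells each, so cap your vial number beforehand and freeze any surplus at 50 million per vial. Record batch order, then thaw an early and a late vial after a week to compare recovery, viability and CD56/CD16 staining.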